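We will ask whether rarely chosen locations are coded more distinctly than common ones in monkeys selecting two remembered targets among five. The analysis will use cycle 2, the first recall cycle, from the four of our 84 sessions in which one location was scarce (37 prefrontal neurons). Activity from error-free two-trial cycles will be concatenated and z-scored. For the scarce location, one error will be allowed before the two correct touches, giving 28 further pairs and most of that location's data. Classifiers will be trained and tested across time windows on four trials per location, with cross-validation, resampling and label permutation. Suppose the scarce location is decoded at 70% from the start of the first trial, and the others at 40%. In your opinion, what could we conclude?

Let's start by counting what goes into each class. The 28 added pairs come to about seven per session and make up most of the scarce location's data. So, of its four sampled trials, roughly three will follow an error, against none for the common locations. We have nearly made "scarce" and "just made a mistake" the same label.

Could that be large enough to matter? Prefrontal neurons often respond strongly to errors and missed rewards, and the effect can persist for seconds into the next trial. Among 37 neurons, a handful could carry it, and z-scoring would preserve it. As a rough illustration, suppose three quarters of the scarce examples are post-error and we recognize 80% of those, while the remainder decode at the ordinary 40%. That gives us 70% with no better location coding at all.

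The timing fits too. At the start of the first correct trial, a post-error cycle is already under way and the monkey has just received negative feedback, whereas an error-free cycle is only beginning. A remembered target could also be represented that early, so the timing cannot separate the explanations. Cross-validation won't help because the history difference is in both training and test data, and permutation will simply confirm that the classes differ.

We also have very few independent observations. Even 30 to 40 independent examples would give a standard error of roughly eight points, and resampling adds no new ones. That makes the gap imprecise, although the selection bias is the bigger problem.

We could conclude that these trials are distinguishable, most likely through error history, but not that rare locations are coded more distinctly. We should apply one inclusion rule and match the post-error fraction across locations. We can also test whether post-error trials at common locations get classified as the scarce one. If too few matched trials remain, we need more sessions.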